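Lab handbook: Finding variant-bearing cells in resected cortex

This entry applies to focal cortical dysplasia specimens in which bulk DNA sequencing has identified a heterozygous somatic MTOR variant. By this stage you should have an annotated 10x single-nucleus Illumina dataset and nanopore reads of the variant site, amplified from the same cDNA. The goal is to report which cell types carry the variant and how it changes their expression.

1. Call permissive consensus genotypes from reads matching Illumina cell barcodes. Compare with bulk DNA, because consensus can still leave implausibly many mutants.
2. Call strict genotypes, also requiring each barcode and UMI pair among Illumina's MTOR reads, which separately support that molecule's existence.
3. Identify carrier types from strict calls only, because false mutants can implicate unaffected lineages.
4. Use permissive calls, for power, only to compare expression within those types. Check directions against strict calls.
5. If mutant microglia survive strict calling, check DNA before filtering, because labs disagree about whether microglia carry these variants.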